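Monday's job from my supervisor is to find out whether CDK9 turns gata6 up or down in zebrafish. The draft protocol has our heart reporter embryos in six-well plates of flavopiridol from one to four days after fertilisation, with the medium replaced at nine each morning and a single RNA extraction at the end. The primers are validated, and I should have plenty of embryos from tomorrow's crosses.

That single extraction could give me the answer backwards. Even in fresh drug, larvae can regain polymerase II Ser2 phosphorylation by day four, with Cdk9 protein rising and an initially lowered transcript overshooting. I'll therefore freeze pools for RNA and protein three hours into dosing, on each following day and at the end. For each, I'll express normalised phospho-Ser2 relative to vehicle siblings. The earliest clearly suppressed pool is where I'll read gata6. Any later flip goes down as possible rebound, which can happen even if phosphorylation never recovers.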